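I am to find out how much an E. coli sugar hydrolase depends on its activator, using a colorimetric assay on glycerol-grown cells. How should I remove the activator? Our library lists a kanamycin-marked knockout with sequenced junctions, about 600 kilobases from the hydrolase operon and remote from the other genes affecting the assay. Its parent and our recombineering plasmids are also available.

Taking the library strain means resting a mechanism on someone else's mutation. Such changes can break two things that share a part, making the intended one look too important. I think of the viral Rev protein, where a mutation against self-association also spoils nuclear localisation.

The bacterial version is Keio ΔyqhC, which lacks the start of its target yqhD and so can't report on regulation. But that requires the missing DNA to reach a gene or control region that feeds the readout. Here the endpoints are already known, and nothing of that kind is near them. A narrower deletion would have nothing extra to spare.

I'll use the library knockout as it is, grow it alongside its parent, and read any drop in hydrolase activity as dependence on the activator.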